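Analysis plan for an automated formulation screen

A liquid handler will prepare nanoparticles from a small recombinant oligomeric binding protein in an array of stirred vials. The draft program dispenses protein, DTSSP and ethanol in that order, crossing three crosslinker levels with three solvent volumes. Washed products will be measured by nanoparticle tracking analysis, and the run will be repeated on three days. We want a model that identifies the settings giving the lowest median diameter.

The design needs an additional level with no DTSSP during assembly. Crosslinker dispensed ahead of ethanol can promote growth as its amount increases, so the draft might only rank oversized products.

At each solvent volume, the added vials will be desolvated with protein alone. All products will then be centrifuged at 15,000 × g for 15 minutes, sonicated into amine-free buffer, fixed in 5 mM DTSSP for one hour at 4 °C, quenched with Tris and washed.

We will fit log median diameter against early dose, ethanol ratio, their interaction and day, treating each as categorical. The vial is the replicate, so repeated videos will be averaged. Diluent and camera settings will stay constant. The main contrasts compare each early dose with zero.

We expect zero to give the smallest particles and solvent volume to matter little, although support comes from just one protein. Protein recovery and electron microscopy will guard against mistaking dissolution or clumping for a size effect. If unfixed cores do not survive, the lowest protective dose will be chosen.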